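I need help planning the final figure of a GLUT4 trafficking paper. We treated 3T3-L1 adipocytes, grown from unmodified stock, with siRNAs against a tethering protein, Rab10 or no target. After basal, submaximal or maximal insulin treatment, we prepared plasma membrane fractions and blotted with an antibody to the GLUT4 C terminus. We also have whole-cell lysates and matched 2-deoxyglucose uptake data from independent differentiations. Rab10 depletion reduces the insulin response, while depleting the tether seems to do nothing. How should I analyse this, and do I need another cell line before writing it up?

You can analyse the experiment you have. Negative GLUT4 knockdowns need special follow-up when they come from cells expressing a tagged copy of the transporter. Even a reporter with modest expression, normal localisation and normal inhibitor sensitivity can miss changes that affect native GLUT4. It then needs testing against parental cells with a panel of knockdowns and a second endogenous cargo.

Your cells came from unmodified stock, so every GLUT4 band is the endogenous protein. Fractionation supported by uptake is a suitable way to measure it, and a comparison between lines is unnecessary. Proceed as follows.

1. Quantify depletion of the tether and Rab10 in the lysates from each differentiation.
2. Check that the fractions are similarly enriched for a plasma membrane marker and carry little intracellular membrane. Use exposures within the linear range.
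3. Normalise plasma membrane GLUT4 to that marker. Quantify total GLUT4 separately, because loss of the protein can cancel out of a surface/total ratio.
4. For each insulin dose and differentiation, calculate response = knockdown signal / non-targeting signal. Look at the submaximal dose in its own right, since maximal insulin can conceal a change in sensitivity.
5. Subtract nonspecific background from the uptake measurements, normalise to protein, and calculate the same ratios. Treat uptake as supporting evidence, because GLUT1 also contributes to it.
6. Plot the ratios with confidence intervals, counting each differentiation as one replicate. Place Rab10 beside the tether to show that the assay can detect a defect.

If the tether ratios lie close to one with reasonably narrow intervals, write that its depletion did not detectably alter endogenous GLUT4 translocation or glucose uptake. State how much tether remained, as you would for any siRNA experiment, and finish the figure.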